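A plant microscopist would naturally assume that a clearer leaf reveals more fluorescent cells. Yet rice leaves given a short fixation and soaked in clearing solution can lose their reporter signal, possibly because too little fixative gets inside. Some fluorescent proteins survive and others fade, so one cannot vouch for another.

An immunologist makes a similar assumption when purifying antibody fragments bound to an influenza vaccine protein for electron microscopy. The firm binders appear in the images. Weak ones possibly let go during purification, and sites that the vaccine really boosted can be scored as empty.

The chemistry differs, but both observers see only what has endured the preparation. Take that thought into the tissue culture room.

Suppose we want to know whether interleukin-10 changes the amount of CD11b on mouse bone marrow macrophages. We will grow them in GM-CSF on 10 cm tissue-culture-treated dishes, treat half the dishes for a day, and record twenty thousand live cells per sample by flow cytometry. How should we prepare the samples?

Between the culture and the instrument lies a step that has to pull something apart, because these cells adhere very tightly. Push such a step to completion and you risk removing vulnerable material as well. Detachment is our clearing or purification, and CD11b is our fading reporter. The tempting choice is warm Accutase, but five minutes on the bench followed by ten at 37°C reduces CD11b staining, probably through proteolysis. We would underestimate it, and perhaps by different amounts in the two groups.

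Longer fixation rescues some leaf reporters, but our remedy is to limit the treatment, since even Accutase can alter markers. Rinse with PBS lacking calcium and magnesium. Add 4 mL of room-temperature Accutase and leave it on the bench for ten minutes, which keeps CD11b close to enzyme-free values. Collect the loose cells in cold medium with 10% serum, then gently scrape and pool the many that remain. Validate each marker against dishes given EDTA on ice for 15 minutes and scraped.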